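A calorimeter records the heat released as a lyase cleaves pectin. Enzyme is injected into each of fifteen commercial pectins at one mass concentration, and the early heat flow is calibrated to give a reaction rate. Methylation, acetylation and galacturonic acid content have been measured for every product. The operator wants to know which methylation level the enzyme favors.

Calibrated heat flow counts cleavages per second, so it follows v = Vmax·S/(Km + S). For pectins A and B at concentration S:

vA/vB = (VmaxA/VmaxB)·(KmB + S)/(KmA + S)

At low S this compares Vmax/Km, and at high S it compares Vmax alone. Because methylation often moves Km far more than Vmax, a preference can fade or reverse as S rises.

Each product also brings its own chain length. Locally, Δv ≈ a·ΔDM + c·ΔMn, where DM is methylation and Mn is number-average molecular weight. Plotting against DM alone credits methylation with the second term, which may dominate or be zero. We must therefore measure Mn by size-exclusion chromatography and estimate its effect.

Standardizing predictors as z = (value − mean)/SD, allowing an optimum, and adding galacturonic acid and acetylation gives:

v = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

Trust the separation only if DM and Mn are not strongly correlated and it survives omitting each pectin. Then confirm it by comparing Km and Vmax/Km for similarly long pectins near 0, 55 and 80% DM, assayed across 0.01–2 mg/mL.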